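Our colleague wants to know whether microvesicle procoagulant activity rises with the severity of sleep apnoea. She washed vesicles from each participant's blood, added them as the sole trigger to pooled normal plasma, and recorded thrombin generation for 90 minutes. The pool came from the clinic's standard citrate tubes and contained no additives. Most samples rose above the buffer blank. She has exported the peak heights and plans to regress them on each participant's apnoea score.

The natural move is to accept every curve that beats the blank and fit the regression. However, even without corn trypsin inhibitor or added phospholipid, the pool's tissue factor pathway inhibitor (TFPI) leaves weak samples with late, poorly repeatable curves that may never finish. Their peaks are overestimated because the alpha-2-macroglobulin correction is missing. Keeping them distorts the slope, and dropping them removes the low end.

She should rerun the samples with TFPI blocked. The new pool belongs in low-contact-activation tubes, such as Sarstedt Monovette 0.106 M citrate, so that blanks stay flat. She should discard the first tube and spin twice at 2,000 g for 15 minutes.

Before each run, she should incubate the plasma, including that for calibrators, with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C, titrating from 100 µg/mL. Both additives stay out. Once treated blanks remain flat for 90 minutes and healthy-donor curves return to baseline, she can regress the peaks. Support for this method is limited, so she should also check duplicate agreement in her weakest samples.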